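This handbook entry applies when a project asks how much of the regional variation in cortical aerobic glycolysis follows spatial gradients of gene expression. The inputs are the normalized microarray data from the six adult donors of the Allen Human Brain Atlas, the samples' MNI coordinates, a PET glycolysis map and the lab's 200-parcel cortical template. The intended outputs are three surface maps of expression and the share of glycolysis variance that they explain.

Most people would begin by removing subcortex, brainstem and cerebellum, expecting their distinctive expression to swamp the analysis. In this atlas, doing so produces gradients that explain cortical glycolysis less well.

1. **Load samples from every structure.** Gene weights depend on the samples included, so early exclusions change the gradients even within cortex.
2. **Fit partial least squares with three components.** Use expression as the predictors and the three MNI coordinates as the responses, because the aim is to find gene combinations that covary with position. The PET map enters later.
3. **Compute every sample's expression scores, then select cortex.** This order preserves the whole-brain weights, which give the better glycolysis fit.
4. **Interpolate the scores onto the surface.** Average scores and glycolysis within the same 200 parcels so that they describe matching locations.
5. **Regress glycolysis on all three gradients together.** This gives their combined variance explained.

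Myelination and the first principal component of expression also benefit, although for other cortical maps neither fit is clearly better. Use the whole-brain fit as the lab default.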